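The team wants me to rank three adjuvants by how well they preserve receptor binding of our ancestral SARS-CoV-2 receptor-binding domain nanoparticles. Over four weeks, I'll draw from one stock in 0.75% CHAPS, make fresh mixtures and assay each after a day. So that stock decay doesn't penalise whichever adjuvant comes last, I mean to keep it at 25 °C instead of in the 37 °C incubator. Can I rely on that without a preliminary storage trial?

Yes, for the stock I can. These ancestral nanoparticles keep both binding and size for four weeks at 22–27 °C in 0.75% CHAPS. My material, buffer and schedule all fit. Refrigeration at 2–8 °C works too.

The warmer incubator would have spoiled the ranking. It looks safe beside the published melting point of about 49 °C, but in this buffer the scaffolded trimer, in at least one version, melts near 37 °C. Its particles begin losing binding during the first week at 35–40 °C, so later adjuvants would receive poorer antigen. Nobody has shown that CHAPS causes the low melting point, but the cooler hold works regardless.

I need to stay within what is known. That means a controlled incubator, because a sunny bench could drift into 28–34 °C, which I can't presume safe. It also means ancestral particles only, since those of one unstabilised variant deteriorate even when kept cool.

The mixtures are a separate matter, as each adjuvant makes a new formulation. Labs have reached differing results on detergents, so I can't predict how CHAPS will behave in these. My order of work will be as follows.

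1. I'll put the stock at 25 °C and freeze reference portions at −70 °C on the first day.
2. I'll melt each mixture with and without CHAPS, using one antigen batch in one run. I'll follow tryptophan fluorescence from 20 to 95 °C, with adjuvant blanks for background.
3. I'll choose one temperature for all the day-long incubations, below the earliest onset among the final mixtures.
4. Each binding assay will include the mixture, unmixed stock and a frozen reference. That separates adjuvant effects from assay drift, and catches damage that sizing could miss for weeks.

I'll start the stock at 25 °C without a pilot and rank the adjuvants against the same day's unmixed control.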